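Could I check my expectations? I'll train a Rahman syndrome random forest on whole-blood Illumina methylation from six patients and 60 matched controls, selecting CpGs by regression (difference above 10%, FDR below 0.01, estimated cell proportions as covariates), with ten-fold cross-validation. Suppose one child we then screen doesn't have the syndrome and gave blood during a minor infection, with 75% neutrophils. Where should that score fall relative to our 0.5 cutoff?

Blood methylation classifiers rely on the disease signal being larger than ordinary variation in cell mixture at the chosen CpGs. Rahman syndrome suits that approach, because it is a constitutional histone H1 disorder with a broad methylation signature, and your child's sample is the same tissue as the training material.

The neutrophils deserve a calculation, since adjusting for cell proportions during selection doesn't adjust the values later fed to the forest. If controls average roughly 50% neutrophils, this child is 25 points higher. At a CpG where neutrophils and the other cells differ by 10 percentage points in methylation, the reading moves about 2.5 points, against a disease difference above 10. A strongly lineage-specific site could move 15 points or more, but your regression disfavours sites whose apparent disease effect comes from cell mixture. To cross 0.5, enough sites would have to move far enough in the patient direction to turn most trees. A few sensitive sites, shifting in mixed directions, won't achieve that, and a minor infection is unlikely to recreate the signature within cells.

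With only six patients, some selected CpGs may also be chance features, and cross-validation will be optimistic unless selection is repeated within each fold. However, an unrelated child is unlikely to share those patients' peculiarities. Together with the ten-to-one excess of controls, this is more likely to lower scores for new true patients than to push an unaffected child over the cutoff.

I would expect the score to fall well below 0.5, among or slightly above the controls, perhaps roughly 0 to 0.2. The child should be correctly classified as negative despite the 75% neutrophils.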